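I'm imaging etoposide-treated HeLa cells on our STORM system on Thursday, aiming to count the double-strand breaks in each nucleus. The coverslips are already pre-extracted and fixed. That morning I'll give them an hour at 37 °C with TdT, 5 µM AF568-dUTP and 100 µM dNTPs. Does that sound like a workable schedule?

Your natural nucleotides outnumber the dye twenty to one. TdT probably adds them much faster too, so some breaks will acquire tails without a single fluorophore and escape counting. Reverse the balance to 50 µM AF568-dUTP and 10 µM dNTPs altogether, and begin on Wednesday evening, allowing 12 hours at 37 °C in a moist, dark box.

How many breaks this recovers is uncertain. Include spare etoposide coverslips with different incubation lengths and dNTP amounts, and check that counts minus background have levelled off, with few clusters when TdT is omitted.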